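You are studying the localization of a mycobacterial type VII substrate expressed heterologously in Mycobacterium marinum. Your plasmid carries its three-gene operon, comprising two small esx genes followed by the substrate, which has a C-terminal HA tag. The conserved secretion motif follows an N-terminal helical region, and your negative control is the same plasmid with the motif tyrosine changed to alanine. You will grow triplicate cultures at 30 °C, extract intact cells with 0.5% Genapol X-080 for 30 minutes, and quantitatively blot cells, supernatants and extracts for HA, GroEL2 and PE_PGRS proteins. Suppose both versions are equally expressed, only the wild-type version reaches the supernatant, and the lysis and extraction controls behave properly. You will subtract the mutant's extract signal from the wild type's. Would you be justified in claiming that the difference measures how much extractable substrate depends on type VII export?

Subtracting the mutant's signal treats it as the amount I would extract if there were no type VII export at all. Unequal expression would spoil that comparison, but expression is matched. GroEL2 argues against general leakage from the cytosol, and the PE_PGRS blots show that the detergent worked comparably. I can therefore trust the difference as a measurement, provided I know what the mutation has removed.

Does changing that tyrosine stop this protein leaving the cytosol? In well-characterised substrate pairs, such as PE and PPE proteins, one partner supplies the essential motif, and altering it blocks secretion of both. My substrate, though, is expressed with two small Esx proteins, which probably form a pair with an intact secretion signal of their own. If they associate with the substrate, they might deliver it to the machinery despite its damaged motif. The mutation could then impair a later step, such as release from the envelope, while leaving some export intact.

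The empty mutant supernatant does not settle this. A protein stuck in the cytosol and one exported but retained at the surface are both absent from the medium, and the surface is what Genapol samples. Nor do the controls help, because they would look the same in either case. Indeed, substantial mutant HA in an extract free of GroEL2 would give me reason to suspect continued export.

Suppose the wild type gave 100 units and the mutant 80. I would report that 20 depended on type VII export, although all 100 might have travelled that way. If the mutant accumulated at the surface through failure of release, I could even get a negative answer. A nearly empty mutant extract would largely remove this worry, but nothing given promises one.

I cannot tell whether the partners really carry the mutant out, so I would claim only that the difference measures the tyrosine's net effect on extractable substrate. The stronger claim must wait for the same extraction from a host with the responsible ESX system disabled, compared with its matched parent.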